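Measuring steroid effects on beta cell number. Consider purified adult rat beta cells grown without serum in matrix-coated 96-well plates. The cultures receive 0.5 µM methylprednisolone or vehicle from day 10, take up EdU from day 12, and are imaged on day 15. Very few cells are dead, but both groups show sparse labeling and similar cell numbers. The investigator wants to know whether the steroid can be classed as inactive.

Data like these often arise when treatment is scheduled backward from an imaging date, leaving the cells waiting in plain medium. They can lose their proliferative response to glucocorticoids by day 6 without losing viability. The proper report is "No increase when started on day 10; inconclusive because cells may have lost responsiveness." Neither more replicates nor longer labeling repairs this.

The remedy is to begin early and treat through to the endpoint, since continuous exposure recruits cells for two weeks.

1. Seed fresh cells on 804G matrix in Ham's F10 containing 10 mM glucose, 0.5% lipid-rich albumin, 2 mM glutamine and 50 µM IBMX to support survival.
2. On day 1, count baseline live cells and add 0.5 µM 6α-methylprednisolone or vehicle. **The first dose must come no later than day 3.**
3. Replace medium and compound on days 4, 7, 10 and 13.
4. Keep 10 µM EdU present on days 12–15. For any endpoint, begin this final 72-hour pulse at least two days after first dosing, because the earliest responders reach S phase at around three days.
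5. Stain parallel wells with Hoechst and propidium iodide, count live cells across each whole well, and divide by both vehicle and baseline counts. Expect no gain on day 6 and about 1.5-fold by days 12–15. Counting is necessary because labeling can rise without the population growing.

To explain the original result, include arms treated on days 1–6 and 10–15 from the same preparation, each labeled for its last three days alongside age-matched vehicle. A response in only the first confirms a timing effect. Failure of both calls for checking dose, glucose and EdU detection.

The window has little independent support, its mechanism is unknown, and starts on days 4 and 5 are untested. Compare start days before applying it to other mitogens, other media, human cells, intact islets or animals.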